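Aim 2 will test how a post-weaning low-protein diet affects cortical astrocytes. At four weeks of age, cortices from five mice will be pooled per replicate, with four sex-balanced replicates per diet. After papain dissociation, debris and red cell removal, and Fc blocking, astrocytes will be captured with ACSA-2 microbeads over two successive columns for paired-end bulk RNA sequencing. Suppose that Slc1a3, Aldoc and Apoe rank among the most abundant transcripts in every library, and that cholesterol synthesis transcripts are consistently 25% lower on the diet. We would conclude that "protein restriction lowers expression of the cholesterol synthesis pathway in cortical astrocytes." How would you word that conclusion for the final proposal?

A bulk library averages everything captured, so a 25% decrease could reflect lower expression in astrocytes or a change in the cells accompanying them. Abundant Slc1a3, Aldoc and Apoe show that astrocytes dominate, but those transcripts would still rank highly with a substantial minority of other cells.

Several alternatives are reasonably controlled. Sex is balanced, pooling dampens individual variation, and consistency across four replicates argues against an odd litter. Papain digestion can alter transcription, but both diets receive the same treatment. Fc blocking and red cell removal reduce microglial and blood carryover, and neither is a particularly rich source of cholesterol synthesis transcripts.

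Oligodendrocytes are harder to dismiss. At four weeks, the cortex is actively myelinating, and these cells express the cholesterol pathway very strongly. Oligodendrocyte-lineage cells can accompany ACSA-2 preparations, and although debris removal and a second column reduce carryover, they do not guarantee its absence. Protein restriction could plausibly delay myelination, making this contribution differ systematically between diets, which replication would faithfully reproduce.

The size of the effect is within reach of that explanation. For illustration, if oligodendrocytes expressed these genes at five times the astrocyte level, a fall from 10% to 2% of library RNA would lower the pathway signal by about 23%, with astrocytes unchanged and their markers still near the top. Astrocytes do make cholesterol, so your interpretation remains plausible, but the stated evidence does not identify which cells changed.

On the column, the magnet holds any cell carrying enough beads, whatever its lineage. A second pass washes away loosely trapped cells but retains labelled ones again. So if young oligodendroglia bind ACSA-2 beads, repeating the selection will do little to remove them. Whether they come through in quantity is something only running the isolation reveals, and limited experimental evidence at this age suggests that about a third of the cells can be positive for O4. Shared antigen is a likely cause, though unproven, and the fraction is only a planning figure.

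A population that large could produce your decrease by changing its own cholesterol synthesis, even with its numbers and myelin transcripts steady. It has to be removed before the astrocyte beads are added, since the magnet cannot distinguish the two labels.

For the proposal, write: "Protein restriction lowers cholesterol synthesis transcripts in ACSA-2-selected cortical cells." Given the risk of heavy oligodendroglial carryover, reserve the astrocyte claim for isolates first depleted with anti-O4 beads, and build that step into Aim 2. Stain an aliquot from each diet for O4 to confirm the depletion.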